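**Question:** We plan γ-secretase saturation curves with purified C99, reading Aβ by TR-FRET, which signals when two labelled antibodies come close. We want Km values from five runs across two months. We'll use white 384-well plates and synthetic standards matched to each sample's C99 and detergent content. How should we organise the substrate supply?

**Best answer:** Most people would worry about C99 competing for antibody, but your matched standards cover that.

I'd look at the two months, which invite keeping one preparation throughout. Proteins can go on changing once made. The enzyme ACE2, for example, loses its purification tag while sitting in culture medium, probably by trimming itself, and so seems poorly expressed.

Your waiting protein is C99, though the likely trouble is aggregation. In AlphaScreen, frozen C99 can retain high saturating activity yet give scatter, lags or steps at low substrate, especially after a week at −80°C. Clumped Aβ probably brings extra labels together. I suspect TR-FRET could overread too, distorting Km unpredictably.

Purify C99 for each run and use it straight away. Don't rely on those standards to expose this problem. Serially dilute actual low-substrate reactions, and accept a range only where each twofold dilution halves the calculated Aβ.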